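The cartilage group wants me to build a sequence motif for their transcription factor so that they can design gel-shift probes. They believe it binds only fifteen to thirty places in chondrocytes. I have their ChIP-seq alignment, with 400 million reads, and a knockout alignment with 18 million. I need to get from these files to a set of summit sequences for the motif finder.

With so few sequences, every site shapes the motif, and MACS2 could miss about half when scaling across this depth difference. Random downsampling behaves differently, so peak recovery comes first. My plan is to call five separately seeded 5% ChIP samples against the knockout. Relaxed reruns (`-p 0.001 --scale-to large`), filtered pairwise at an irreproducible discovery rate of 0.01, will tell me whether the default cutoff omitted reproducible sites. I extract summits once the lists agree. How widely this loss occurs is unknown, so I also want the unsampled peak count for comparison.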